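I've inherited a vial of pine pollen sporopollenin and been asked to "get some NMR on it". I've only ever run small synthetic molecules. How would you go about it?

I'd take it to a solid-state NMR facility, because sporopollenin won't dissolve in ordinary NMR solvents. A solution spectrum would mostly show leftover waxes.

First find out how it was purified and run an ATR-IR, since residual cellulose and protein add signals, and acetolysis alters the material. Then ask for carbon-13 CP-MAS on 50 to 80 mg of dry powder in a 4 mm rotor, or a smaller rotor if you're short. Start with 12 kHz spinning, 1 to 2 ms contact and a 3 s delay, for several hours. You get the powder back.

Expect broad bands near 30 ppm (aliphatic chains), 60 to 105 (oxygenated carbons), 115 to 160 (aromatics and alkenes) and 170 (carboxyls and esters). If proportions matter, request multiCP, as ordinary CP isn't quantitative.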